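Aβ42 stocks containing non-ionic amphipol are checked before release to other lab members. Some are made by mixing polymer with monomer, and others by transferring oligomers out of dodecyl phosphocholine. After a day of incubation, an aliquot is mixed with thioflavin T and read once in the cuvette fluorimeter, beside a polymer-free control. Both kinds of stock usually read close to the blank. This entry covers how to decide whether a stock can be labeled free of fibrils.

A cuvette reading reflects only fibrils that dye can reach. Stocks started from monomer can contain abundant fibrils yet read low, possibly because polymer coats them. Trapped oligomers read low because they lack fibrils. This picture rests on qualitative imaging at pH 9, so verify each preparation.

1. Record when polymer was added, because even a slight signal from a monomer stock may conceal extensive growth.

2. Image stock and control together once the control has fibrils, since rereading the cuvette repeats any bias. Adsorb about 15 μM peptide onto glow-discharged carbon grids for one minute, stain with 0.75% uranyl formate, and inspect several fields by electron microscopy.

3. Prepare a polymer-only grid, because empty amphipol and oligomers can both resemble 5 nm spheres.

4. Reject stocks containing fibrils, however low they read. Characterize the others by size exclusion and limited proteolysis, because clear grids do not identify soluble species.

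5. Remake failed oligomer stocks by assembling in detergent, adding amphipol, and then removing detergent with adsorbent beads. This order traps oligomers that already exist.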